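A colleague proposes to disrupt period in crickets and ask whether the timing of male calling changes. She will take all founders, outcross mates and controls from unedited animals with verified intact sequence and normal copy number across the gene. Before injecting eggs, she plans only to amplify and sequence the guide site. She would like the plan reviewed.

Target sequencing can mislead when breeders come from unverified stock. One cricket colony carries a natural period deletion whose heterozygotes should read as wild type, since only the intact copy amplifies. Her animals, however, are already verified for both sequence and copy number across the gene, and that includes the mates and controls. There is no missing copy for a clean trace to conceal, and another dosage test would repeat what she knows. Routine genotyping at the guide site is enough, and she should proceed as written.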